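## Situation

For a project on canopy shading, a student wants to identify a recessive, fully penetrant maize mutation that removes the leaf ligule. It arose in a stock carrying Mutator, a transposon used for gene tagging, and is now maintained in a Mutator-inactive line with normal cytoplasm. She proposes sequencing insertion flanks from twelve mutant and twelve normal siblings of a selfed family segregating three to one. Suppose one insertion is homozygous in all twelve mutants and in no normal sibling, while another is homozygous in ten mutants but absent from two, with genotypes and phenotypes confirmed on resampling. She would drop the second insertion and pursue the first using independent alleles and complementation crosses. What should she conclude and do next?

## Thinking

The question is whether the second insertion could still be causal despite those two plants. With a fully penetrant recessive mutation, every mutant should carry two copies, so we would need a specific escape.

Excision is the natural one, since a transposon can leave a damaging footprint and disappear from the assay. But the line is inactive, and both chromosomes would need to lack the element in each of two plants. Nor does an old footprint allele help, because the selfed heterozygous parent had only one mutant chromosome to pass on. Mutator does have a known quirk whereby some insertions lose their phenotype when the system is silenced. That produces normal plants carrying an insertion, though, and cannot explain mutants without one.

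Could the two exceptions have a different liguleless mutation? Two unlinked recessives would give about nine to seven, and we would hardly expect the first insertion to be homozygous in all twelve mutants. Resampling makes a mix-up or misscoring unlikely. It is odd to see two absences and no heterozygotes, since ordinary recombination would mostly give heterozygotes. That may reflect chance or a peculiarity of the marker, but it gives no reason to prefer it over one that fits every plant.

Now, how strong is the first insertion? Perfect agreement across these siblings is very unlikely for an unlinked site. However, no recombinants among twenty-four mutant chromosomes still allows a distance of roughly twelve centimorgans, which in maize can contain many genes. It might be a neighbour of the real lesion, including one that carries no tag. Her proposed follow-up addresses exactly that, because independent disruptions of an innocent neighbour should complement her mutant.

I am confident her plan is right. She should drop the second insertion, treat the first as a linked candidate, and proceed with independent alleles and complementation crosses, with the classical liguleless1 or liguleless2 stock as a natural tester if the position matches. Independent alleles of the tagged gene that lack ligules and fail to complement would establish its identity.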